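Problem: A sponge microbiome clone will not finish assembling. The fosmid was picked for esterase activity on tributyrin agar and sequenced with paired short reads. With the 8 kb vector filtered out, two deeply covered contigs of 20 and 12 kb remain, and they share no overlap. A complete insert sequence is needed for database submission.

Most people first order more short reads. These will not help if the circle holds two unrelated inserts separated by two complete vector copies. The assembler merges those copies, and filtering then removes them. Such a clone would total 48 kb here, within lambda's packaging range of roughly 38 to 52 kb.

Restreak the clone and work through these steps.

1. In unfiltered reads, count contig ends adjoining vector. Expect two for an interrupted insert, and four for two inserts or mixed clones. This check rests on geometry and needs the confirmation below.
2. Assemble the whole circle from long reads, keeping the vector. This is the decisive step, so insist on reads crossing each full backbone into unique DNA on both sides.
3. Digest with an enzyme that cuts once per backbone and nowhere else. Expect one 40 kb fragment for an ordinary clone, or 28 and 20 kb fragments for a double construct.

If vector separates the contigs, submit them as independent fragments, and subclone to locate the esterase activity.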